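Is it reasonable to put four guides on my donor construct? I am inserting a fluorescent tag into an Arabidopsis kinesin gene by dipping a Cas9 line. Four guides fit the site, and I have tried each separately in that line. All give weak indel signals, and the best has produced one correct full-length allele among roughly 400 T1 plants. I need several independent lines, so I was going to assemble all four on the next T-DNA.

Yes, go ahead. The time to avoid extra cassettes is when one guide already gives a few percent precise knock-ins. Additions may then contribute no cutting and lower precise yield severalfold, while junction PCR continues to look healthy. Your best guide gives about a quarter of a percent, and you have already tested the alternatives singly in the right line. You have no efficient guide to compromise, and poor targeting is where extra cassettes can help.

Assemble the four as planned. Using the same U6 promoter for each appears to be fine. Dip your current construct at the same time, and keep counting alleles that amplify correctly at full length with primers outside both arms.

Allow about 3/p plants for a 95% chance of at least one event, where p is the precise rate. If you reach 1%, that is 300 plants, and several lines will take more. The evidence for a gain is limited and results vary between labs, so check that indels and precise counts actually rise over your control.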